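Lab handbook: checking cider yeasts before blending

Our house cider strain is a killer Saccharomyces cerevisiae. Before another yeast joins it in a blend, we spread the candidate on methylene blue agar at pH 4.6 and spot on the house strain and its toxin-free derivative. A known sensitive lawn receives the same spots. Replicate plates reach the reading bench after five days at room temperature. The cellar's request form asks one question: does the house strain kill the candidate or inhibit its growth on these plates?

Score clearing and blue staining today, and report the result as a test of killing and growth inhibition.

This reading falls short when the question is whether a yeast responds to a toxin in any way. A lawn can stay fully viable, with no clearing or staining, and later form a white halo rich in elongated cells. Finding that takes longer incubation and microscopy, with a cured producer for comparison. The cellar asks only about death and inhibition, which conventional scoring measures, so the extra work is unnecessary here.

1. Read the sensitive lawn first. The house strain should have produced a clear zone or blue margin. If it has not, repeat the batch, because an inactive producer makes every candidate look resistant.
2. Check the toxin-free spots. The lawn should grow up to them unstained. Inhibition here suggests another cause, such as competition for nutrients, and prevents you from crediting a similar zone to the toxin.
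3. Measure any clear zone on each candidate, from the edge of the spot to the start of the lawn. Measuring from the edge keeps the spot's own width out of the figure.
4. Record blue staining in a separate column. Dead cells retain the color, whereas clearing alone may mean only that growth stopped.
5. Compare the replicates and repeat any that disagree, since an overly dense lawn can hide a narrow zone.
6. Enter "killing detected," "growth inhibition detected," both, or "no killing or inhibition detected; morphology not assessed." This wording keeps a later reader from assuming that the candidate showed no response of any kind.
7. Add the pH, temperature and reading day, because killer activity depends on conditions. Then return the form and discard the plates as usual.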